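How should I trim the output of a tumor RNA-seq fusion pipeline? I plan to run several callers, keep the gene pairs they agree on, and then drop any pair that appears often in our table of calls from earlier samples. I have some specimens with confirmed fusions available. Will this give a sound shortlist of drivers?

Your table counts past calls, so a real fusion can look common there and be deleted despite caller agreement. This is known for one pair in synthetic control material, and its frequency in patients is unknown.

Exempt known pathogenic pairs from filtering whenever at least two callers support them. Unlisted drivers remain exposed, so run your confirmed specimens with filters off, on, and on with the exemption. For each lost fusion, look up which filter removed it. Use the frequency filter only with the exemption in place.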